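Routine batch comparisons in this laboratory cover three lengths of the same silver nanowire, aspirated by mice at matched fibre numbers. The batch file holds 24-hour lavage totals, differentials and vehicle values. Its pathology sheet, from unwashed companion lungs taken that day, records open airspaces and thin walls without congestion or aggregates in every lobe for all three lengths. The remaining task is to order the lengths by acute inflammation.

Rank these lengths directly by their lavage granulocyte counts.

1. Note the pathology sheet in the report. Counts can mislead when long fibres leave tissue thickened or congested, possibly trapping cells, but these lungs show no such changes.
2. Multiply each animal's cell total by its granulocyte fraction, because absolute numbers reflect the size of the response.
3. Compare the groups with vehicle and each other, giving uncertainty so that small differences are not overread. No additional animals are needed.
4. Describe the order as acute only, since one day cannot establish long-term safety.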